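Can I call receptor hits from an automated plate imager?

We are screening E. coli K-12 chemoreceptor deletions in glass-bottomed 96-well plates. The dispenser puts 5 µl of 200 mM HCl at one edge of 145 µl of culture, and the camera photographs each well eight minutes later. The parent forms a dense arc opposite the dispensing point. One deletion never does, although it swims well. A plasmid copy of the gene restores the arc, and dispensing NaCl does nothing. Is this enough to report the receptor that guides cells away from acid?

Not yet. Your dispenser delivers enough acid to change the whole well: 200 mM × 5/150 is 6.7 mM once mixed. By eight minutes you may be scoring behavior in acidified medium, and a strain that fails there can still flee a gradient perfectly well. The plasmid and NaCl controls would look the same either way.

The decisive change is to watch the first seconds around a source too small to shift bulk pH.

1. Titrate fresh and spent medium to find the pH at 6.7 mM acid.
2. Move to a microscope with a microinjector. Feed 25–100 mM HCl continuously at about 0.4 picoliters per minute into 270 µl, setting the pressure so that cells are not pushed.
3. Record at 30 frames per second, from five seconds before needle insertion to 10–30 seconds after. Expect the parent to clear in roughly ten seconds. A motile, nonchemotactic control should stay evenly spread.
4. Subtract background, project 0.2-second blocks, and count elongated tracks. Plot 100 × count / mean preinsertion count. With at least three movies per strain, test the strain-by-time interaction by repeated-measures ANOVA.
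5. Include combined deletions, since receptors can cover for each other. Faster escape by your hit would suggest that it modulates the response.
6. Add an attractant absent from the medium to the needle. Acid-sensing cells should collect outside a clear zone, while specifically acid-blind cells should reach the tip.
7. Compare thresholds by diluting the acid and scoring clearance at a fixed radius, such as 60 µm. Cells encounter less than the needle concentration. Check other acids and concentrated buffers above and below the medium's pH, because attraction to base may need different receptors.

For now, report that the gene is required for arc formation after bulk acid addition, with gradient sensing unresolved. Such misassignment is known from one species and its cause is unproven, so your hit may survive. Even then, you will not have shown direct proton detection.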